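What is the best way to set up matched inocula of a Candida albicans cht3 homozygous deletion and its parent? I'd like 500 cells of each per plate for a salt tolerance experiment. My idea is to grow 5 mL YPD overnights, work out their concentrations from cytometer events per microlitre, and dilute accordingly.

That mutant clusters in YPD broth, so events undercount its cells. First compare cells per particle in both strains microscopically. If it clusters, try Winge agar, where it shows no evident separation defect: grow both at 30°C for 24 hours, restreak for 14 hours, then collect, wash and resuspend in PBS. Rescore a few hundred particles each, with broth-grown mutant as your clustering control. If the strains match, dilute and plate. If not, multiply counts by each strain's mean cells per particle, and don't call the inocula equivalent.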